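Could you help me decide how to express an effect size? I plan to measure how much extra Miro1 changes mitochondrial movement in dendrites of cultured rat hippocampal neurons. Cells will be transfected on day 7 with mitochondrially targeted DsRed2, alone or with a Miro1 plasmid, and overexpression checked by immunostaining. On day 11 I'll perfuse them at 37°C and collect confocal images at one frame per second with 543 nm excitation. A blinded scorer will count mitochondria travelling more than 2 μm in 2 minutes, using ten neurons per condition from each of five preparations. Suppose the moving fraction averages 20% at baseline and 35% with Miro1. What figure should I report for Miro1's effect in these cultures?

Because the outcome is a proportion, the clearest effect size is the absolute difference, with the baseline and ratio alongside it.

Could DsRed2 itself distort that figure? It sits in the matrix, away from the outer-membrane machinery that engages motors, and both groups carry it for the same four days. It would have to alter transport substantially or change the response to Miro1 to matter, and a 20% moving fraction is ordinary for dendrites. There is no reason to adjust for it.

Calculate the difference between conditions within each preparation, then use those five paired differences for the 95% confidence interval, since neurons from one preparation are not independent replicates. Avoid writing “a 15% increase”, which could be read as a relative change.

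Report that Miro1 overexpression raised the fraction of mitochondria moving more than 2 μm in 2 minutes from 20% to 35%, an increase of 15 percentage points, or 1.75 times the control value.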